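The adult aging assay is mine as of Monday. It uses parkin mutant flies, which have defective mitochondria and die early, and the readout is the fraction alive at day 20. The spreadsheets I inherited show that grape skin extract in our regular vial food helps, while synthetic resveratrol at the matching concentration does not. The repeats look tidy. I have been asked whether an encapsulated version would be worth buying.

Encapsulation assumes that absorption is the trouble, and I have no evidence of that. What else is in those vials? Regular food usually contains nipagin, so I will confirm the recipe. Nipagin can harm mitochondria, and adding a mildly toxic preparation might cost these flies as much as resveratrol gives them. The extract could escape that interaction, so its success does not reassure me.

I need food with and without nipagin, each carrying nothing, resveratrol or extract, with dose and solvent unchanged. Mutants and healthy adults get all six, the latter to reveal toxicity. I will start with five independent vials of 25 per condition, change food often and log microbial growth.

I will subtract matched unsupplemented survival from resveratrol survival on each food. The nipagin-free difference minus the regular difference estimates masking, with uncertainty taken across vials. An equal lift everywhere would only mean that nipagin hurts.

I am extrapolating from developmental survival in one other mutant, so this may fail. Then I will examine purity, dose, uptake and combinations. The purchase can wait.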